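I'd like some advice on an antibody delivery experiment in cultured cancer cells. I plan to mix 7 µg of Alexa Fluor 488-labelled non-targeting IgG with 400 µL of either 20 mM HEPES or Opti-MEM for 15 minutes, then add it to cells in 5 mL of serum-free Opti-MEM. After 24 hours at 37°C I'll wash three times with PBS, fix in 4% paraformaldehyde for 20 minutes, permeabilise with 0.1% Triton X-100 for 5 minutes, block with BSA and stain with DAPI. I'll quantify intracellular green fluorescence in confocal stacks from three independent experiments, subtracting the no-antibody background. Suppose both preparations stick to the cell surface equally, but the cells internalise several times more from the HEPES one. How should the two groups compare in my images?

The straightforward expectation is that the HEPES group will show more green fluorescence inside the cells, probably mostly as puncta in endosomes and lysosomes, with a similar surface signal in both groups.

What could undo that is fixation moving surface-bound antibody inwards, so that the images report uptake that never happened in living cells. This is a real concern for small, highly cationic peptides, which coat membranes heavily and can redistribute after fixation. To hide your difference, though, the relocated material would have to be large compared with everything internalised over 24 hours. You have a roughly 150 kDa non-targeting IgG at about 1.3 µg/mL, and three washes should leave little on the surface. Twenty minutes in 4% paraformaldehyde will then tend to crosslink that remainder in place before Triton opens the membranes. Since surface binding is equal and processing is identical, any that did move would add about the same small amount to both groups. That could trim the ratio slightly, but it would neither create nor reverse the difference.

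The straightforward reading holds. With identical, non-saturating acquisition settings and measurements taken within the cell boundary in your stacks, the HEPES group should have several times the background-subtracted intracellular fluorescence per cell of the Opti-MEM group, and that difference will reflect uptake by the living cells.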